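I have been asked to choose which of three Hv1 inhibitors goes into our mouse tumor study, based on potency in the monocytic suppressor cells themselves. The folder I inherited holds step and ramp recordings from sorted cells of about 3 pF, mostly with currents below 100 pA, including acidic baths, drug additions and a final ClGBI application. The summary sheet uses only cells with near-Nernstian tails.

My ranking depends on which cells count. Leak distorts tails this small, so that sheet probably omits valid recordings. I'll return to all the ramps, fit each sweep's linear, subthreshold segment from −60 to −30 mV, subtract that line throughout, and read near +145 mV. I'll keep stable cells with current clearly above subtraction error and reversible acid suppression, checking ClGBI sensitivity too. Then I'll compare drug-to-baseline ratios against time-matched vehicle. Since gating changes can resemble block on ramps, I'll check my favorite with steps in transfected cells.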